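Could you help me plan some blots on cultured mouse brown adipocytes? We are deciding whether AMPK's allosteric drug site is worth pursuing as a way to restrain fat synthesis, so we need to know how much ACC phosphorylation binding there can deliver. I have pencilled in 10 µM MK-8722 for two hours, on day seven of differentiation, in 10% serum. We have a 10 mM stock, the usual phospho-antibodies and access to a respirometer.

The most useful change is to establish the dose first. At a few micromolar, MK-8722 can begin activating AMPK through AMP, and around 10 µM it can impair respiration. Your design could credit the drug site with work done by energy stress.

1. Treat day-seven adipocytes with 0.1, 0.3, 1, 2.5 and 10 µM for two hours in your usual serum. Match DMSO across wells, and include vehicle alone and phenformin, which shows what energy stress looks like. Purified-enzyme EC50 values vary too much between assays to replace this step.

2. Probe each lysate for phospho-ACC, phospho-raptor and AMPK phospho-Thr172, normalising to the total proteins.

3. Select the lowest concentration that strongly phosphorylates ACC and raptor while leaving Thr172 close to vehicle. This choice matters most. If extra drug mainly adds Thr172 signal, suspect stress.

4. Measure oxygen consumption at the selected dose. Thr172 is only a warning, because drug binding can also slow its dephosphorylation. If respiration falls, step down. Viability is no substitute, since cells can survive with struggling mitochondria.

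5. If you need firmer attribution, compare cells expressing wild-type γ1 with cells expressing AMP-insensitive γ1 R299G. A direct response should survive the mutation, whereas an AMP-driven one should shrink. Deleting AMPK would remove both.

6. Run the main experiment at the selected dose, and base your decision about the target on that ACC response.

If you have too few cells for a series, use about 1 µM. Add 5 µL of stock to 45 µL of DMSO, then add 2 µL of that per 2 mL of medium, giving 0.1% DMSO. Do not go tenfold higher on a guess about serum binding. These guide concentrations come from brief treatments of a few cell types, and both serum and adipocyte differentiation could move the window.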